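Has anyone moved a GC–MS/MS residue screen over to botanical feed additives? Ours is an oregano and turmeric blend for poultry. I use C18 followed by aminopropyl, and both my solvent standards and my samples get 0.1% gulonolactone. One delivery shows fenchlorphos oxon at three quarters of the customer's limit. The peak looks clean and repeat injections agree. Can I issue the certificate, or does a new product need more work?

Don't issue it yet. Fenchlorphos oxon and paraoxon-methyl can come out at around half their real concentration in herbal material against solvent standards, contrary to the usual expectation that oxons are enhanced. If that happens in your blend, the delivery is over the limit. Repeat injections would simply repeat the bias.

Surprisingly, the gulonolactone may be part of the trouble. It improves compounds like deltamethrin, but seems to suppress these two when matrix is present. Support for this is thin, so test your own product.

At equivalent levels around the limit, run triplicate solvent standards (A), spikes added after cleanup (B) and spikes added before extraction (C), each with and without gulonolactone. Subtract the unspiked signals. You want C/A within 70–120% and RSD no higher than 20%. Poor C/B means the preparation needs work. Poor B/A means you should try a protectant-free injection, matrix-matched standards or standard addition.

Prove the fix on a fresh, independent spike at the limit, then remeasure the delivery. Any protectant change also means revalidating your other analytes.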